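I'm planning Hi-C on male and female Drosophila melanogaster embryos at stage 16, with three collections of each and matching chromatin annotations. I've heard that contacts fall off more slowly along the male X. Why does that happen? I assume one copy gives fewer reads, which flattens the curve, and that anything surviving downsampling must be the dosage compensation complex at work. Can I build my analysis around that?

You will see the shift. Over roughly 50–400 kb, the male X has a log-log slope about 0.1 less negative than the autosomes, while the female X shows no such difference. Low coverage does not cause it.

The reason is unsettled. The male X lacks a homolog to pair with, and that probably contributes. Unpairing a simulated chromosome flattens decay in every chromatin state, perhaps because a lone fibre bends more easily, and in embryos even inactive chromatin is shallower on the male X than on the female X. Yet active chromatin decays more slowly even when paired, so compensation could still explain much or all of the shift. Downsampling cannot separate these explanations. Here is what I would do.

1. Downsample raw reads until the chromosomes being compared have equal coverage. Equal library totals would still leave the male X short.
2. Bin at 25 kb and balance each chromosome by itself, leaving out its first two diagonals.
3. Divide the regions into active and inactive chromatin, so that a different mix of states cannot pass for a change in folding.
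4. For each state and collection, find the median signal P at each separation s. Fit log P = a + b log s over 50–375 kb.
5. Compare b for the male X with the autosomes and the same X regions in females, using the spread among collections as your yardstick. A shift confined to active chromatin would send you to activity first. The expected shift in both states keeps pairing in play.
6. To explore pairing further, you can simulate one polymer with and without tethers between homologs, letting the chains refold. Don't subtract that shift from your measurements, as you could erase a real effect of compensation.

Write up these collections as a description of the sex difference in each state. For the causal claim, plan a further experiment that disrupts compensation with pairing unchanged, or the reverse.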